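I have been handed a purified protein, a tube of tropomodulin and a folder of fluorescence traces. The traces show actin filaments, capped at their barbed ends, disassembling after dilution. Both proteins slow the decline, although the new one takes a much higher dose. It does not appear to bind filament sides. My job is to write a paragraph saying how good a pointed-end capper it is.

I am tempted to call the midpoint its affinity, since side binding seems excluded. But these traces only tell me how well it keeps subunits from leaving. It could stop them from arriving at a concentration a hundred times lower, and even outperform tropomodulin. That behavior is documented for just one family in vitro, so I have to measure it here.

I need a growth assay before I write anything. I will incubate each protein with 0.8 µM F-actin and 8 nM capping protein, then add 2 µM monomers, 8% pyrene-labeled, in polymerization buffer.

Can I reuse the old concentration series? No, because every point might be saturating. I will start at a few nanomolar and work up through micromolar.

For each assay, I will divide rates by the untreated control and fit r = 1 − A·c/(K + c) against concentration c, obtaining maximal inhibition A and midpoint K. My paragraph will compare the proteins twice, once for growth and once for loss. Any claim about true affinity must wait for direct binding measurements.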